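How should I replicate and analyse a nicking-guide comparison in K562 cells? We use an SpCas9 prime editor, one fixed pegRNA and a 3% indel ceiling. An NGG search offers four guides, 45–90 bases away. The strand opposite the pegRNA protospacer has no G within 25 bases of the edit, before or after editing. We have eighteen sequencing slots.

Best answer: Before spending every slot, I'd ask what your search excluded, because a strict filter tends to drop weak but workable candidates unseen. Searching only NGG can miss edit-specific guides at NAG, which can nick usefully, mostly after editing, and so cause fewer indels.

That requires an NAG close enough for the target to overlap the edit. Both PAMs contain G, and your strand has none within reach, so no such guide has been lost.

Go ahead with your four guides, pegRNA alone and untreated cells, each in three independent replicates. Calculate correction as (treated − baseline)/(1 − baseline), using fractions of correct, indel-free reads. Among guides that beat pegRNA alone and stay below 3%, take the best correction-to-indel ratio. If none does, leave out the nick.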